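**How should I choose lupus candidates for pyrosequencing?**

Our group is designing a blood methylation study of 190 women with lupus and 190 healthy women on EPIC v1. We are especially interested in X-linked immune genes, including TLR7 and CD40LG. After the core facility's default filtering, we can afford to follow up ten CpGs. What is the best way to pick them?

**Best answer:** First join the facility's polymorphic-probe list to the manifest, count its X entries and ask which SNP reference it uses. X coverage varies among EPIC lists, so default filtering could leave genetic artifacts in your top ten. Accept a recent list flagging approximately 170–250 X probes at minor allele frequencies above 1%. If the reference is dated, or there are no more than a few dozen entries, supplement it with Zhou 2017 and check again. Then choose your ten from the surviving CpGs by adjusted significance and effect size.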